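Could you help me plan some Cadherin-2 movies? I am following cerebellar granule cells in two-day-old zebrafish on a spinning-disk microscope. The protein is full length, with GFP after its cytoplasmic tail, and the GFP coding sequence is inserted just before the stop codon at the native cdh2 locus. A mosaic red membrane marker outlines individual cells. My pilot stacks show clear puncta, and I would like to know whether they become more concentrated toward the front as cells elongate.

Go ahead with your full-length fusion. Cadherin reporters become a problem when they are overexpressed on top of the native protein. Surplus full-length cadherin can stop migration, as can non-adhesive versions whose tails probably compete for catenins. That situation calls for removing both EC2–EC4 and the tail. Your tag is in the native gene, so you have added no extra supply of ectodomains or tails. Those deletions would only disable cadherin that the cells need.

Make the ordinary checks for a knock-in by confirming correct insertion and comparing migration with untagged siblings. Then record both channels for long enough to capture complete steps, allowing roughly 45–60 minutes for each.

Use the red outline to distinguish surface puncta from internal signal, remembering that neighbors also contribute GFP at contacts. Subtract background, divide each cell lengthwise into thirds and express each third as a fraction of the total. Classify frames as resting or elongating from the red channel, then compare the front fraction between phases within each cell, repeating across embryos.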